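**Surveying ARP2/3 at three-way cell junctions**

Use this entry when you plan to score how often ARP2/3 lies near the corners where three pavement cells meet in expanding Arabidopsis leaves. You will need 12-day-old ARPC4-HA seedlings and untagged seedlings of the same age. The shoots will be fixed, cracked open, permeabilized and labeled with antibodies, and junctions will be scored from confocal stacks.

The step that matters most is pre-fixation with the crosslinker MBS. Bench experience with ARPC4-HA says that after aldehydes alone you should expect the complex to wash out in detergent solutions, even though it withstands 1% Triton in crude microsomes. An empty junction would then tell you little.

1. Make PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9). Dissolve MBS in dry DMSO and dilute it at the last moment, since it hydrolyzes in water. Exclude Tris, glycine and thiols, which react with the fixatives.
2. **Pre-fix shoots for 20 minutes at room temperature in PEM with 400 µM MBS and 0.05% Triton**, to retain the complex.
3. Fix for one hour at room temperature in PEM with 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde.
4. Remove the fixative with two 10-minute washes in PEM with 0.05% Triton.
5. Blot, freeze between slides in liquid nitrogen, and shatter between cold blocks to open the walls.
6. Permeabilize for one hour in PBS (pH 7.4) with 0.1% Triton, shaking gently.
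7. Quench leftover aldehydes with two five-minute washes in PBS with 0.05% Triton and 50 mM glycine. Use this buffer for antibodies and subsequent washes.
8. Incubate overnight at 4°C with rat anti-HA (3F10, 1:200) and mouse IgM anti-actin (JLA20, 1:400). Actin shows which cells the antibodies reached.
9. Wash three times for 10 minutes. Incubate overnight at 4°C with Alexa 488 anti-rat (1:200) and rhodamine anti-mouse IgM (1:400).
10. Wash twice in buffer and once in PBS, for 10 minutes each, and image within two days.

Expect patchy, granular labeling, often with bright puncta and nuclear signal. Uncracked cells stay blank, so score only the corners belonging to actin-positive cells, and judge background from untagged leaves imaged at the same settings.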